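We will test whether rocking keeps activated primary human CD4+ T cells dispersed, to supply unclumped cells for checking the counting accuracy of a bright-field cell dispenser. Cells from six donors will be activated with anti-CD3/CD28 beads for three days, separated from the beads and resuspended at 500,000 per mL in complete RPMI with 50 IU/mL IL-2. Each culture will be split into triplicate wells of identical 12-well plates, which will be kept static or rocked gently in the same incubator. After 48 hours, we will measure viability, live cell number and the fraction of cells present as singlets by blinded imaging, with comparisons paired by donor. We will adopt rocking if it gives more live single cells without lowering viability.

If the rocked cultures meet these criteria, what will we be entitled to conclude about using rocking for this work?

Activated T cells can double about once a day, so these cultures could reach roughly two million per mL by the endpoint. At that density the medium may begin to limit growth, and rocking could increase the number of live singlets simply by improving exchange and producing more cells. The design can distinguish this from dispersal because it records both live cell number and singlet fraction. The distinction matters, since one well should supply far more cells than a dispenser check needs, whereas even a few percent of doublets could rival the counting error being measured.

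Gentle rocking probably exerts forces of only piconewtons on a cell, well below the strength of an established contact held by many integrins. It also brings cells together, so it might encourage clumping. That makes success uncertain, but would not undermine a positive result. Pipetting produces much stronger shear and could erase a difference between the arms, although with the same handling it is unlikely to invent one.

The other plausible explanations are well covered. Splitting each culture after bead removal balances donor, activation history and residual beads. Identical plates in one incubator limit environmental differences, and blinding protects the scoring. Clusters falling apart because their cells are dying should show up in the viability and live counts. Six paired donors, with triplicates averaged, are reasonable for detecting the large, consistent benefit that would justify changing a culture routine.

Rocking might also alter activation state or cytokine output, but these cells are wanted as objects to count, so functional equivalence need not be shown. The accuracy of the dispenser is likewise a matter for the subsequent test.

If the criteria are met, the authors can conclude with reasonable confidence that rocking supplies more live single CD4+ T cells after 48 hours under these conditions, with no detected loss of viability. If the singlet fraction also rises, they can add that the cultures are less clumped. The design supports the intended decision, and I recommend proceeding as proposed.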